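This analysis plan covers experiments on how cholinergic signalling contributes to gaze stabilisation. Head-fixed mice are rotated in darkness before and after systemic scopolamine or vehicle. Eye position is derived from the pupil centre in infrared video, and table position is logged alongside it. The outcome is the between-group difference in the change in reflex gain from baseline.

The customary preparation would be pilocarpine alone, with a stronger drop if the pupil stayed wide. However, pilocarpine needs the muscarinic sphincter receptors that scopolamine occupies, and it is reportedly insufficient under that blockade. Carbachol would face the same obstacle.

We will therefore also reduce noradrenaline release onto the iris dilator with the alpha-2 agonist brimonidine. The recorded eye will receive brimonidine 0.2%/timolol 0.5% together with pilocarpine. Every session will use both products, including baseline and vehicle sessions, so that effects of the drops cannot be mistaken for effects of scopolamine. Only sessions prepared this way will enter the main comparison.

Because support for the combination comes from practical experience, a pilot in darkness will establish the smallest dose that preserves tracking under scopolamine. We will monitor alertness and temperature, and check in vehicle animals whether the combination depresses gain relative to pilocarpine alone.

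Gain will be calculated as eye amplitude divided by table amplitude, with calibration corrected for pupil diameter. Groups will be compared at equal times after injection.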